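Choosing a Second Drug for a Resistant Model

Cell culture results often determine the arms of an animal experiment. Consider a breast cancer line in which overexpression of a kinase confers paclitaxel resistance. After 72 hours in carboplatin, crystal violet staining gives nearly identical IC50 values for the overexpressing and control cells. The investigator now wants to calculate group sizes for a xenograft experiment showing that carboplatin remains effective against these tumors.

The premise needs testing before mice are committed. Carboplatin acts slowly, and an early stain may count dying cells as survivors, concealing severalfold resistance or more. Close replicates and a paclitaxel shift cannot exclude this possibility, although its frequency is poorly established.

Compare 72-hour and 120-hour treatments in three or more independent experiments, including lower doses and keeping untreated cultures growing. Normalize each line to its own time-matched untreated wells, then calculate IC50(overexpressing)/IC50(control) for each duration. A ratio that rises late, confirmed by colony formation, undermines the proposed experiment. Continued overlap supports proceeding.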